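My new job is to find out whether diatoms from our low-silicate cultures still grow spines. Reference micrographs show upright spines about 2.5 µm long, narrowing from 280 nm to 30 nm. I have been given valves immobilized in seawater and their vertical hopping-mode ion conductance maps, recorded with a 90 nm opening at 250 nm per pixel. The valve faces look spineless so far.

I cannot call them spineless yet. These flanks would stand about 3° from vertical, scarcely reducing the current, so my pipette could slip past a tiny apex and first register the valve below. An intact spine could leave no peak whatsoever.

I will aim at the flanks by setting the pipette and its travel about 35° above the valve, with hops comfortably over 2.5 µm/sin 35°, or 4.4 µm. Since evidence for this effect is slim, I will first try valves known to bear spines and check them afterward for damage.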